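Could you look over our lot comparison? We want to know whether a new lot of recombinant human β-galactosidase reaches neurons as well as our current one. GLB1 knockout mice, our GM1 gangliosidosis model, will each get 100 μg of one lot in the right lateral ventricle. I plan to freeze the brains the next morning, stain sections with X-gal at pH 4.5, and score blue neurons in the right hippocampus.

A next-morning harvest could make two good lots both look useless. With this dose, X-gal marks vessel-like structures at 3 and 24 hours but leaves hippocampal neurons unstained. They stain at 48 hours, so plan your comparison for then.

That timing comes from images that were not quantified, so test it first with your current lot:

1. Collect two or three dosed knockouts at 24 hours and the same number at 48.
2. Stain them together, adding a neuronal marker and sections from wild-type and untreated knockout mice.
3. Look for blue product in marker-positive cells of the right hippocampus.

If wild-type tissue stains and the dosed brains are entirely blank, check the cannula and the enzyme. If you see only vessels at both times, try 72 to 96 hours, although the extra wait has no proven benefit.

Keep a one-day harvest only if neurons are already blue at 24 hours. If they appear only at 48, collect both lot groups at 48 hours and stain them in one batch.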